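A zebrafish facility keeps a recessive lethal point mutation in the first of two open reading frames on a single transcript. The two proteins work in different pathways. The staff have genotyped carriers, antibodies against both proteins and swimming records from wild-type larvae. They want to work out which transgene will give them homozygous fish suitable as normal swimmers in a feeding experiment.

Most people would first supply just the mutated gene. Follow the second protein, though. Its abundance is roughly proportional to message level times translation rate, and the mutation could lower either. If their product falls to a fraction f of normal, supplying the first protein leaves the second at f, perhaps enough for living but too little for swimming. A transgene carrying both frames adds a contribution t, giving f + t.

Therefore keep both frames intact, in their native arrangement. Check that loading-corrected replicate blots approach wild-type levels and that swimming matches wild-type siblings.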